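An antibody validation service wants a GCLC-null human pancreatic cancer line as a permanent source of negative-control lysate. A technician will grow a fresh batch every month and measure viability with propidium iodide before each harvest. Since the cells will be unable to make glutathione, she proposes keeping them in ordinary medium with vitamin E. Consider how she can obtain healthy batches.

**1. Will her medium work?**
Expect it to fail. Unsupplemented GCLC knockouts of these cells die by a partly caspase-dependent route that vitamin E does not prevent.

**2. What should she check?**
Results differ between labs, so she should compare viability after 72–96 hours in plain medium, 10 µM vitamin E, or the mixture below. Unexpected vitamin E rescue calls for confirming lipid peroxidation and adding ferroptosis protection.

**3. What should she use by default?**
She should clone and grow every batch in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol.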